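More heat should mean more signal, a spectroscopist might reason when forming gallium fluoride to measure fluorine. That holds only up to a point. In hotter furnaces, calcium in the sample depresses the result, probably by turning into atoms that seize fluorine. Improving an early stage is no guarantee of improving the final measurement.

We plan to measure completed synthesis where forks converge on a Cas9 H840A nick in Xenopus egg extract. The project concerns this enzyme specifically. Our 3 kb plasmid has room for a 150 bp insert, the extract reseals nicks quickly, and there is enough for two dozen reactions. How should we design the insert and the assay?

Filling the insert with targets would intensify the early stage, collapse, just as heating intensifies vaporisation. Our final measurement is repair, however, and it could fall far enough to be missed. For this enzyme it does: five tandem targets give about 80% collapse but no detectable completion, probably because resident Cas9 impedes repair.

Insert one target, and accept inefficient collapse. Add the nickase for the last ten minutes of licensing, and run about six replicates with nuclease-dead controls. From early undigested samples, calculate f = 2L/(L + C), using the linear and circular monomer signals. At two hours, extract with phenol–chloroform, digest, and test whether the normalised spanning fragment exceeds the no-repair value, 1 − f/2.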